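A pharmacologist would naturally assume that an effective carbon monoxide-releasing drug must measurably raise the gas in its target organ. It need not. The assay also counts a large and fluctuating natural supply, which probably conceals the drug's brief contribution.

Psychologists risk a similar loss when they measure how much an unfamiliar sequence slows people's responses. Participants adjust within a few repetitions, and including those later responses probably waters down the initial cost. Both totals fold the informative portion into a larger, less informative one.

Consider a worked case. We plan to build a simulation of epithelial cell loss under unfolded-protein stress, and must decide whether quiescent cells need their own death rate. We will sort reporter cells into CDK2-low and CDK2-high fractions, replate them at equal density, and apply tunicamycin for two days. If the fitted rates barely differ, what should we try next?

A single rate is being fitted to a population whose members can change state, and such blending draws distinct rates together. Under this stress, cycling cells enter quiescence and survive better. Like the adjusted responses, they stay under their original heading, and like the natural gas, they obscure the portion of interest. The simulation could wrongly omit protection altogether.

The pharmacologist must turn to another readout, but here the components can be watched directly. Sorting beforehand is insufficient, so film CDK2 activity at 12-minute intervals, from a day before treatment to 48 hours after. Estimate the converting fraction, and fit survival separately for already quiescent, converting and persistent lineages. To avoid crediting conversion with the time lived before it, also classify at a fixed time after most conversions and fit only later deaths. Test the model on p21 knockouts, which lack spontaneous quiescence, under stress and vehicle. If quiescence protects, they should show excess loss under stress.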